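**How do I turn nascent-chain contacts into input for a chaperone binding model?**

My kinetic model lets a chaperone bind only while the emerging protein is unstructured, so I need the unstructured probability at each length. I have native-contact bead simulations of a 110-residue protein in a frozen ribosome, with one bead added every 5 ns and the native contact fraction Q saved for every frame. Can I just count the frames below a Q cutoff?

**Best answer**

You can, once you know that Q does not depend on that 5 ns setting. People tend to assume that rushing synthesis can only leave a chain less folded. Inside a tunnel it can do the reverse, seemingly because beads are inserted before earlier ones have diffused away, and the packed beads make contacts. You would count too few unstructured frames and could predict too little chaperone binding.

Start with the energy scale. Fit the contact strength to the experimental folding free energy, and resist raising it to save time, since that can leave a sizeable share of chains stuck in the tunnel, partly folded.

Next, get a first guess from interval = real time per residue × (simulated refolding time / experimental refolding time). Also measure how long a released chain takes to leave the tunnel. As a loose rule, be wary if your interval is much shorter.

Now comes the part that matters most. Simulate your candidate interval and one ten times as long, with roughly 40 independent runs apiece. Compare average Q at every length, taking errors across runs rather than frames. You want the shortest interval that reproduces its slower counterpart. Do this even if your protein folds after release, and redo it whenever you accelerate, because a single factor of ten can spoil a good setting.

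Should quicker growth give more contacts, slow down. The pileup explanation has not been shown directly, and there is no general correction factor. It does predict a fuller tunnel at the same length, extra contacts that fade during a pause, and no excess with the ribosome deleted, all of which you can check.

Finally, test whether the unstructured chains merely ran out of time. Force partial folding in the tunnel with stronger contacts and switch back to the fitted strength. Prompt unfolding points to real instability.

After that, apply your cutoff to the validated runs.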